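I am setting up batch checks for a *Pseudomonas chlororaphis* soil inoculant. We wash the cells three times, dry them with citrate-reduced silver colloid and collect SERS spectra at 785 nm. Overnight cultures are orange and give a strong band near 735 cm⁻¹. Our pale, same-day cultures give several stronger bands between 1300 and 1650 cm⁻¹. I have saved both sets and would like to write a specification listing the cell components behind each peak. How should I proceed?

Include your organism's phenazine pigments among the candidates, even for the pale cultures. Washing removes medium, but drying with silver appears to release what cells held at harvest. A normally secreted compound can therefore dominate before the broth colours and fade from the spectrum afterwards. The evidence is limited and concerns pyocyanin in *P. aeruginosa*, so test it in your species.

Start cultures at a fixed density and harvest in early exponential, late exponential and stationary phase, in triplicate on three days. Adjust every harvest to optical density 0.3 and confirm by plating, since competition for silver changes the pattern.

Compare whole spectra with nucleobases and your strain's phenazines, including phenazine-1-carboxylic acid, on the same colloid. Matching only against cell components could mislabel pigment bands.

Also measure blank colloid, sterile medium, filtered final wash and supernatant from an undried cell and colloid mixture. Bands seen only with dried cells support release during drying. Write your specification for a reproducible growth stage, and do not use colour to choose it.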